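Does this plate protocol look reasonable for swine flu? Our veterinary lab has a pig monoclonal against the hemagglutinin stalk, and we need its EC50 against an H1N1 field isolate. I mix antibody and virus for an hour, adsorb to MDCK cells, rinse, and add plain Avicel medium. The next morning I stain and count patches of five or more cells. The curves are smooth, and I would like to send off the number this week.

Best answer: Repeat it with each antibody dilution also in the Avicel, at full final concentration. A patch needs both entry and spread, and a stalk antibody can get most of its potency by acting after entry. Your rinse removes it before that stage, which can make it look roughly tenfold weaker, however smooth the curve. Fit 100 × (1 − treated foci / untreated foci) against log concentration. The evidence is narrow and may not carry over to pig antibodies, so run your current version alongside, in triplicate, and state the timing with each EC50.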